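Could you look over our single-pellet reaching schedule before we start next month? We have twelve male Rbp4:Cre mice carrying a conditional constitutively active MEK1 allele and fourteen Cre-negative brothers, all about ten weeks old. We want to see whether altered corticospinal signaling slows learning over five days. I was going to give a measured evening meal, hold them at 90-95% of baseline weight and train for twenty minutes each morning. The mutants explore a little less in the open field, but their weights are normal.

Please replace the evening ration with free feeding, interrupted only by a 2-4 hour fast before one 5-minute session a day. Your driver also acts in the liver, where MEK1 activation causes enlargement. Restriction as gentle as you propose can make these mice ill or kill them, for reasons not yet established, and liver mass may make their weights falsely reassuring.

Begin by checking liver recombination and liver-to-body weight ratios in a few spare mutants and brothers of this age. Give the test cohort sucrose pellets in their cages for a week or more, then habituate them to the chamber for two days and shape for two.

Start everyone on a two-hour fast, extending toward four only if healthy mice seldom reach. Examine them daily, suspend fasting and involve your veterinarian if any look unwell, and arrange necropsy for any death.

Require at least 20 shaping reaches, then track the fraction of attempts that succeed. Make sure the brothers improve, and compare attempt counts and exclusions by genotype. Report the reduced exploration as possibly liver-related, since this cross cannot localize it to layer V.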